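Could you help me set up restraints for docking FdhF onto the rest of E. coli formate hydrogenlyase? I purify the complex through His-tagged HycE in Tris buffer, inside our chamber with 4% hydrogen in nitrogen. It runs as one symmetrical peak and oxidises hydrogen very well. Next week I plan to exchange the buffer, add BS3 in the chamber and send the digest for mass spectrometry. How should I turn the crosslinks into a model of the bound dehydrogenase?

Make a new preparation in air before you crosslink. Purification under hydrogen gives active hydrogenase with only traces of FdhF, so your sample would probably yield almost no links to dock with. Neither peak shape nor hydrogen oxidation reveals that loss.

Grow the cells fermentatively, then stay on the open bench from lysis through crosslinking. Use 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT, because Tris consumes BS3. Extract the membranes with 0.5% LMNG, then use 0.005% for nickel capture and gel filtration. Take the earlier of the two main species.

Pool fractions in which the 80 kDa band travels with the Hyc subunits, and identify it by mass spectrometry. Expect partial occupancy. The evidence comes from one laboratory, so confirm retention in HEPES before using all your cells.

Then convert confident links into upper bounds of about 30 Å between alpha carbons, expecting contacts with HycB and HycF. Label the model as air-exposed, and distrust restraints near the [NiFe] site or membrane junction, which air can damage.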